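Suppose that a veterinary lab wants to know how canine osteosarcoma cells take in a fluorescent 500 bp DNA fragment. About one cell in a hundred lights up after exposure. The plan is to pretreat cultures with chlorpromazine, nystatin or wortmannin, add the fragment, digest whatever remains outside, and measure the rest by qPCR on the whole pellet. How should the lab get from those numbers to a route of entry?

Your instinct will be to read each number as the activity of a pathway. But think about who is in that pellet. Ninety-nine cells in a hundred normally contribute almost nothing. If a drug lets a comparable load into just a few of them, the total goes up even when the normal route is completely shut.

In some tumor cells with uptake this rare, certain inhibitors raise the signal about 5- to 30-fold, even after surface DNA has been digested. Membrane damage is one possible cause. The drugs that do it vary with cell type, so the dog cells need a check of their own.

Here is the bench work. Titrate several drugs for each pathway beside vehicle controls, treating for 30 minutes at 37°C, and wash. Give 500,000 cells 0.1 μg of fluorescent fragment in 500 μl of additive-free medium for 30 minutes, at room temperature in the dark. Wash, and count labeled cells in a parallel sample. Digest at 37°C with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes, then with 20 μg/ml proteinase K for 30 minutes, washing twice after each. Extract DNA and quantify the fragment against a genomic reference. Put that result beside your counts, since fewer labeled cells can accompany an unchanged or higher signal.

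Now for the step I most want you to remember. Before naming any pathway, add a membrane-impermeant dye along with the fragment, and compare drug with vehicle by flow cytometry. You need leakage to be small next to normal uptake. If dye-positive cells hold much of the fragment, first try a lower dose, another drug or sorting for intact cells. If they hold little, carry on, unless labeling or the qPCR signal has climbed. In that event, strip and image the dye-negative cells to tell binding from entry.

When a large rise remains unexplained, write "untested" beside that pathway. Name a route when independent inhibitors lower the signal run after run.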